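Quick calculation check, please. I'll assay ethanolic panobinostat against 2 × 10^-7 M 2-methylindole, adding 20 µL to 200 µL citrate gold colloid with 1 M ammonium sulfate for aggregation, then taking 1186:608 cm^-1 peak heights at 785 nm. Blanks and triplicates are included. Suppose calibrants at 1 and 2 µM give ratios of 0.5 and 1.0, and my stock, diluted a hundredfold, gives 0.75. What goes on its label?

A ratio of 0.75 lies halfway between your calibrants, so the diluted sample is 1.5 µM, and multiplying by a hundred gives 150 µM. The further dilution into colloid cancels, taking your calibrant concentrations as those of the solutions added in the same 20 µL.

Could the choice of bands change that? Different SERS bands can grow differently with concentration as molecules crowd or reorient on the gold, so another pair might give a different calibration curve. But you are reading calibrants and unknown with the same pair, under the same conditions, so that behaviour is already built into the calibration. To mislead you, the response would have to bend sharply between 1 and 2 µM. Your ratio doubles when the concentration doubles, and the unknown sits inside that narrow interval, so there is no sign of such a problem.

The calculation holds. Label it "Panobinostat, 150 µM in ethanol", with the date and a note that the concentration was determined by SERS.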